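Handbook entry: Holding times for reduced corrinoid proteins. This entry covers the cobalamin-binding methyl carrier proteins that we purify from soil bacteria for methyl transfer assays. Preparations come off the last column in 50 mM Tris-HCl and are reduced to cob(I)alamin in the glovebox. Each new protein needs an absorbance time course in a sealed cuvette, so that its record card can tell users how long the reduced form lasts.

1. Exchange one portion thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. The photoreceptor CarH loses Co(I) faster in Tris than in phosphate, so the column buffer may shorten your holding time too. Tenfold dilution is inadequate because it leaves 5 mM Tris.
2. Run a Tris portion alongside, matching pH, ionic strength, temperature, degassing, lighting and reduction procedure. This step matters most, since even clean, repeatable curves in one buffer cannot separate protein from solution. The evidence comes from CarH alone, so test each protein.
3. Record Co(I) loss at 388 nm and Co(II) growth at 475 nm. For exponential decays, fit A(t) = A∞ + ΔA·exp(−kt) and calculate the half-life as ln(2)/k.
4. If the rates differ, add Tris back to the phosphate sample. A rate rising with concentration implicates Tris or something it carries.
5. Freeze samples at intervals for EPR. A growing, persistent Co(II) signal confirms the product and argues against a substantial leak.
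6. Enter the longer half-life with its buffer, concentration, pH and temperature. It is a lower bound on what the protein can sustain.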